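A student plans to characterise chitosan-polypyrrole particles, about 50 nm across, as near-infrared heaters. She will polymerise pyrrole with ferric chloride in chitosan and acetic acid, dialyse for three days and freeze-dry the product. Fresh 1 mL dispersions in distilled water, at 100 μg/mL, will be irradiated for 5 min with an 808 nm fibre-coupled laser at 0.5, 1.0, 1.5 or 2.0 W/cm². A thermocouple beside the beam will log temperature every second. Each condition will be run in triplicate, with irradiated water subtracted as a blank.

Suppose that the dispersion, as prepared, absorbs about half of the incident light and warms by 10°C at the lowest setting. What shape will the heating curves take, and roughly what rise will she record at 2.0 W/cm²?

A polypyrrole particle in the beam absorbs a photon, converts its energy to heat almost immediately, and passes that heat to the surrounding water within nanoseconds. At 50 nm and a few watts per square centimetre, it stays only a tiny fraction of a degree above the liquid. It therefore experiences little more than five minutes in a gradually warming bath, reaching about 60–65°C at most from room temperature.

Bleaching or dedoping could lower its 808 nm absorbance, but the loss would need to reach tens of percent within those minutes to alter the result substantially. Doped polypyrrole is robust under such mild conditions, without strong base or oxidant, and each run uses a fresh dispersion. Appreciable degradation is therefore unlikely. Absorption is also far from saturation, so the sample should keep capturing about half the light at every setting.

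The remaining issue is heat loss. One millilitre of water has a heat capacity of about 4.2 J/K. Assuming a beam of roughly 1 cm², the lowest setting deposits 0.25 W, enough for about 18°C in five minutes without losses. The observed 10°C is consistent with warming the vessel and a cooling time constant of roughly four to five minutes. Losses are approximately proportional to the temperature rise, which preserves scaling with power. Evaporation and convection grow somewhat faster in the hottest samples, probably trimming a few degrees.

The curves should rise almost linearly at first, then bend smoothly towards a plateau that is not fully reached by five minutes. Blank-corrected rises should be roughly 10, 20 and 28–30°C at the first three settings, and about 35–40°C at 2.0 W/cm², giving a final temperature near 60°C. A slight shortfall from the fourfold value of 40°C would reflect ordinary heat loss.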